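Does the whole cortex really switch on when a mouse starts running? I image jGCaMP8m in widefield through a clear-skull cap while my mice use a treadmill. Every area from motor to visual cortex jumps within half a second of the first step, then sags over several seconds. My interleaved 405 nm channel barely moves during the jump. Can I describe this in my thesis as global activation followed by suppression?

Not yet. A mouse expressing plain GFP can show that same jump and sag through cleared skull. Blood absorbs light, so the image brightens when there is less in the way, and this can happen quickly. Your quiet 405 nm channel cannot settle it, because violet light samples blood and tissue differently.

Image GFP-only mice with your cap, expression pattern, optics and treadmill. Run them through your exact pipeline, and compare onset-aligned ΔF/F by area at similar speeds. If their corrected traces are flat both early and late, your correction is reasonable. Otherwise, estimate jGCaMP minus GFP, bootstrap mice and then onsets, and claim only what clearly exceeds the control. The doubts about 405 nm correction rest on limited evidence, so this test on your own rig matters.

A glass window in place of the skull should remove most of the false jump, but the sag remains.

Running does activate cortex, so some of your signal is probably real. For now, write that fluorescence rose and declined, and that the neural contribution is undetermined.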